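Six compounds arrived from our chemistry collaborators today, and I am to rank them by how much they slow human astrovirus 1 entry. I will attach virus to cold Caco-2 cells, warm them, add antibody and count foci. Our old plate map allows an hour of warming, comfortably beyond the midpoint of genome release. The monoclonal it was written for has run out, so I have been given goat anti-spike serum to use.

Each focus comes from virus that escaped the particular antibody added, so changing antibody can change the timing. Genome release sets no ceiling: serum may need about two hours for half-escape where a monoclonal needs one. The old interval could leave my controls sparse.

That estimate is rough, so I will run vehicle at 0, 30, 60, 120, 180 and 240 minutes under fixed serum conditions, expecting almost nothing at zero. I will test the compounds where serum-treated counts reach half the serum-free counts, sampling earlier or later if necessary to bracket it.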